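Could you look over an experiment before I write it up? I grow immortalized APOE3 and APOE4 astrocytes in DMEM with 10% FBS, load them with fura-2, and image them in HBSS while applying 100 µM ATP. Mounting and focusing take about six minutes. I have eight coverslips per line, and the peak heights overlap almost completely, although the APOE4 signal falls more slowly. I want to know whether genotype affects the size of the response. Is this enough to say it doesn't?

Not yet. Repeat the comparison with serum in the bath. In 10% FBS, expect APOE4 peaks around two and a half times as high as APOE3 peaks. Taking serum away increases calcium entry and endoplasmic reticulum release in APOE3 cells, which catch up within 2-5 minutes. Your mounting time is enough to close the gap. The slower APOE4 decay persists in saline, which fits what you see.

1. Make your recording solution from phenol-red-free DMEM and 10% FBS from a single lot, using HEPES or CO2 to maintain pH 7.4. Krebs-HEPES with 10% FBS is an alternative. Do not substitute B27 or lipoprotein-deficient serum, since both conceal the difference.
2. Rinse the loaded cells two or three times in that solution, and let them de-esterify in it for 20-30 minutes.
3. Collect a baseline at 37°C, then deliver 100 µM ATP made up in the same solution. Check that every reservoir contains serum.
4. Run withdrawal as its own condition by moving sister coverslips into serum-free saline five minutes before recording. Give a further set withdrawal followed by five minutes in complete serum.
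5. Correct each wavelength for background and take R = F340/F380. Measure resting R, peak R minus resting R, and the share of that rise remaining 20 seconds later.
6. Use three or more passages and test the genotype-by-medium interaction, which asks whether the genotype gap depends on the bath. Then repeat with a different serum lot.

Look for APOE3 peaks that rise on withdrawal and drop on return, with APOE4 steady throughout. That check matters because the evidence is limited to a single immortalized pair. If peaks match even in serum, verify the bath and rule out dye saturation before reporting no effect. Either way, state the recording medium alongside your conclusion.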